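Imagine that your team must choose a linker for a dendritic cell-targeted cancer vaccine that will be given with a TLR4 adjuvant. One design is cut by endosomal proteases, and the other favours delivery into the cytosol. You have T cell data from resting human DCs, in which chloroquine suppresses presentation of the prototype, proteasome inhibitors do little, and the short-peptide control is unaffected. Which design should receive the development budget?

Most of you will pick the endosomal linker, but that choice rests on a route you have yet to establish.

A T cell needs both a peptide and a molecule to display it. Chloroquine can reduce surface HLA-A2, and flooding the remaining molecules with short peptide probably hides the shortage. That might explain almost none of your inhibition or all of it. So stain HLA-A2 after the same exposure, subtract background, and divide drug by vehicle, donor by donor. Then repeat the peptide control at a dose matching the prototype's response. If HLA-A2 has fallen, chloroquine cannot justify your linker.

Next, remember the adjuvant. Your cells were resting, and TLR4 stimulation can make the very same antigen depend on the proteasome. The evidence for that switch is narrow, so test your own construct. Run epoxomicin, MG132 and a cathepsin S inhibitor with and without simultaneously added agonist, verifying HLA-A2 and viability throughout. If both proteasome drugs inhibit with adjuvant, and TAP blockade agrees, the cytosolic design deserves serious consideration. Commit the budget once you have those answers.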